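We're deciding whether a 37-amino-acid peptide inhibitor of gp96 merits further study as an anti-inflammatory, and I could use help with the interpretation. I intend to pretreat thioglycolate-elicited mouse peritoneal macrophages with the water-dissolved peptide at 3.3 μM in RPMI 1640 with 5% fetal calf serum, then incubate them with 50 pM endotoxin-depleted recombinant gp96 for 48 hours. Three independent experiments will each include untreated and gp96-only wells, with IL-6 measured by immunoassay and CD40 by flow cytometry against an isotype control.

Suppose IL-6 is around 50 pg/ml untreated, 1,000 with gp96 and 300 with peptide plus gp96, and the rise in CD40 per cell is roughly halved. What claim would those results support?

The useful detail is that CD40 is measured per cell. IL-6 in the medium would fall if the peptide simply killed macrophages, but death would have to remove roughly 70% of the producing cells to explain your figures. That should be conspicuous in the cytometer's scatter plots and cell recovery, and having fewer cells would not itself halve CD40 induction on the intact ones you gate. The peptide also brings no organic solvent with it. With both readouts falling together, reduced activation is much the better explanation.

If consistent across your three experiments, the results would support the claim that 3.3 μM peptide partially inhibits gp96-induced activation of mouse macrophages in vitro, cutting induced IL-6 by about three quarters and CD40 induction by about half. That is enough to merit further study. The next stage would be a dose-response series with the usual viability stain, a scrambled peptide and an unrelated stimulus, to establish potency and selectivity for gp96 before moving to an inflammation model.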